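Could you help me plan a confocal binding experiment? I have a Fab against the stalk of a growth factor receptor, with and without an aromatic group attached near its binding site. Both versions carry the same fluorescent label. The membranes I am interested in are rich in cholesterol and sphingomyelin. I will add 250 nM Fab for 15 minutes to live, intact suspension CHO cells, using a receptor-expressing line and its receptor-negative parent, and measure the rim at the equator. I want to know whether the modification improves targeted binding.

Your design is suitable. Aromatic conjugates can give misleading signals when bare synthetic vesicles substitute for cells, because cholesterol-rich bilayers can capture them without any antigen. Such vesicles are given a PEG-lipid layer to imitate the glycocalyx. You are imaging intact cells, which bring their own glycocalyx, so run an ordinary staining comparison.

1. Harvest both lines at similar densities, check viability, and wash them into the same imaging buffer.
2. Measure the concentration and degree of labelling of each Fab. Compare their fluorescence in solution so that a brighter reagent is not mistaken for a better binder.
3. For each line, prepare samples with conjugate, unmodified Fab and buffer alone. The buffer sample measures autofluorescence.
4. Incubate at 250 nM for 15 minutes, staggering additions to keep timing equal. Use one temperature throughout, and keep the samples cold if the receptor internalises quickly.
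5. Wash all samples identically and add a viability dye. Exclude damaged cells, which often take up protein nonspecifically.
6. Choose cells in transmitted light and image their equators promptly, with fixed settings and no saturated pixels. A few dozen cells per sample is a reasonable start.
7. Measure mean rim intensity, subtract the corresponding buffer-only value, and correct for reagent brightness. For each Fab, subtract the parental signal from the receptor-positive signal to obtain receptor-dependent binding.
8. Repeat on separate days, treating each day as a replicate.

If the conjugate gives more receptor-dependent signal while the parental cells stay near background, the modification improves targeted binding under these conditions. Any extra parental staining is real off-target binding to those cells and should be reported. To make a claim about affinity, follow up with a concentration series incubated long enough to reach equilibrium.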